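How much of a result belongs to the thing named on the container? An extract of dried microalgae may kill cultured cells largely because of material that accompanies the powder, possibly dried salts from its growth medium. Powders carry different burdens, so a ranking of algae by toxicity can change once they are washed.

In the measurement of digestion-resistant starch, the trouble comes with the reagent. Amylase lots of equal stated activity can give very different values for one wholemeal while kit controls barely move, possibly because the flour hinders certain lots. In each case, something outside the specification is mistaken for a trait of the specimen.

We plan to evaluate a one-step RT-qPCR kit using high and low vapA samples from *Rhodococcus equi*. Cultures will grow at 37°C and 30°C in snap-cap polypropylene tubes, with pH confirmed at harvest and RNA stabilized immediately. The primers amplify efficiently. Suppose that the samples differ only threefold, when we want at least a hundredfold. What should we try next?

The supposedly known samples depend on a purchased item that has never been compared with an alternative. Any peculiarity of that item recurs in every repeat, so blame drifts elsewhere. Here the tube could bring an unlisted activity, as the powder does, and efficient primers would no more expose it than kit controls expose the amylase. If the low sample is really rather high, we could discard a kit that is reporting accurately.

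The algal remedy does not carry over. Solvent washing does not reliably cure tubes, whose effect seems to lie in the surface and remains unexplained. Nor is a fresh lot necessarily better.

Change the vessel before changing the assay. Some lots of plastic lift vapA mRNA roughly seventyfold at 30°C, enough to leave just a threefold contrast. From glass-grown starters, set up three independent cultures per temperature at an OD600 of 0.1, with 3 ml per 16 mm glass tube. Include several of the original tubes at 30°C, matching fill and shaking. If they are responsible, they should read well above glass, and the glass pair should restore the wide contrast.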